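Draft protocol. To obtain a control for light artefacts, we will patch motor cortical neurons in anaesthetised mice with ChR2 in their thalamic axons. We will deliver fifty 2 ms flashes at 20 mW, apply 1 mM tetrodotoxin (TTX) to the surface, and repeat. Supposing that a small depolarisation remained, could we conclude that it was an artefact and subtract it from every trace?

Comments. This control relies on a block known to be complete in a different preparation. Wherever such a block is only partial, real signal gets labelled as background.

TTX ordinarily eliminates evoked release in slices unless 4-aminopyridine is added. In vivo, at this power, monosynaptic responses persist in TTX alone and only indirect ones disappear. The opsin presumably depolarises terminals enough to release transmitter, though the difference from slices is unexplained. Your subtraction could therefore erase the direct thalamic input. Identify the remainder as follows.

1. Confirm that current injection no longer evokes spikes in TTX.
2. Repeat the flashes, then apply 20 mM NBQX and 30 mM AP5 to block glutamate receptors.
3. Check histologically for local opsin-expressing cell bodies.
4. If there are none, treat whatever survives TTX but yields to the antagonists as direct input, and do not subtract it.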